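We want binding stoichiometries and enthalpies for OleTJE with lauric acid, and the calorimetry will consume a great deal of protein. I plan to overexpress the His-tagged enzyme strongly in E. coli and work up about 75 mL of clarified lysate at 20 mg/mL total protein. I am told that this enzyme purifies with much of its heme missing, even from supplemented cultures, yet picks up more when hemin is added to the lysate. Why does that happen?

The cells' heme supply limits loading during strong expression, and direct purification leaves about half of the OleTJE without heme. Incubating the lysate with hemin raises occupancy to about three quarters and heme-bound yield about 1.5-fold, in all likelihood because soluble empty enzyme can still take the cofactor into its proper site. This matters for calorimetry because a fitted stoichiometry depends on the enzyme concentration you enter, and a protein assay counts loaded and empty molecules alike.

1. Grow the culture with 0.5 mM δ-aminolevulinic acid and 0.05 mM hemin, co-expressing ferrochelatase and GroEL/ES.

2. Lyse the cells. One suitable buffer is 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0. Centrifuge, add 0.1% (v/v) polyethylenimine to the supernatant, and centrifuge again.

3. Add 0.02 mg hemin per mg total protein and incubate for 16 hours. This is the step that counts most, and your 1,500 mg of protein needs 30 mg. I suggest dripping in a fresh solution made in dilute NaOH, rechecking the pH, and mixing at 4 °C away from light.

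4. Spin out any precipitate, load onto Ni-NTA, wash with 50 mM imidazole, and elute with 250 mM.

5. Desalt by gel filtration into 50 mM sodium phosphate and 300 mM NaCl, pH 7.5. Both columns can help clear surplus hemin. Save some of this buffer for your titrant.

6. Measure heme by pyridine hemochromagen and protein by Bradford, and divide moles of heme by moles of enzyme. Treated enzyme is active, but determine activity per heme too, since wrongly attached heme also registers in the assay.

About a quarter will remain empty, for reasons that are not understood, and treating the purified protein again will not add heme. Incubate once, before the column, and interpret your lauric acid stoichiometries against the occupancy you measure.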